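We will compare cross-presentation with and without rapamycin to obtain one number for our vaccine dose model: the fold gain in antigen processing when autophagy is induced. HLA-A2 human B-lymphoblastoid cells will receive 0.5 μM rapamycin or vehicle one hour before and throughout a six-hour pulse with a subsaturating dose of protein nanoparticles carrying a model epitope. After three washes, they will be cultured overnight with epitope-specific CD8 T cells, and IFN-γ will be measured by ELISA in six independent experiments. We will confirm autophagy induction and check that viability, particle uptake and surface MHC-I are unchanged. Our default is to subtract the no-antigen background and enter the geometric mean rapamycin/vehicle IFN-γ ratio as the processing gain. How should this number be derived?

The required quantity is a fold change in processed antigen, whereas the measured quantity is a fold change in T-cell output. The two are equal only if IFN-γ is proportional to displayed epitope, with the same proportionality in both arms.

Unchanged viability, uptake and surface MHC-I exclude several alternative explanations, but establish neither condition. T-cell responses typically have a threshold, a steep region and a plateau, so even at a subsaturating dose, doubling the epitope need not double IFN-γ. If output locally follows the square of epitope density, a twofold gain reads as fourfold. Background subtraction and geometric averaging do not correct this, so a dose-response calibration is needed.

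A single calibration curve would suffice only if the T cells responded equally in both arms. Rapamycin is lipophilic and retained within cells, so it can survive three washes, pass into the overnight culture and suppress the T cells. It may also alter costimulation by the presenting cells. Either effect would change IFN-γ independently of processing, and the no-antigen wells would not reveal it.

Each arm therefore needs its own curve, made with the minimal epitope peptide, which loads HLA-A2 without processing. In every experiment, this peptide should be titrated onto rapamycin-treated and vehicle-treated cells, with the same timing, washes and T cells as the nanoparticle wells. Each background-subtracted nanoparticle response is then converted to an equivalent peptide concentration on the rising part of its matching curve. Provided peptide loading is approximately proportional to concentration and similar in both arms, the ratio of these equivalents estimates the gain in presented epitope. It remains an effect of rapamycin, since confirming autophagy induction does not prove that autophagy caused it.

The number to enter is the geometric mean of the six rapamycin/vehicle ratios of peptide equivalents, with a confidence interval calculated on the log scale, labeled as the rapamycin-induced gain in cross-presentation.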